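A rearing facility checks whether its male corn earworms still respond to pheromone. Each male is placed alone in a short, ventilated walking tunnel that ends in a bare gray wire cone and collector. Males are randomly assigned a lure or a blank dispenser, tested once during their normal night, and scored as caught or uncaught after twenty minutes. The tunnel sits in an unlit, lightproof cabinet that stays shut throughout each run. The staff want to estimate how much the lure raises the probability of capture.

Most people would first subtract the fraction caught with the blank from the fraction caught with the lure, and here that is correct.

Gray wire can lower catches outdoors, where flying males appear to use a trap's brightness against foliage along with its odor. White cheesecloth helps in that setting. These runs, however, take place in an unlit, lightproof cabinet. There is no brightness contrast for cloth to improve, so the cone can stay bare and the usual derivation applies.

1. Describe one run. A male scores 1 if caught and 0 otherwise. If his capture probability is p, that score has mean p and variance p(1 − p).

2. Add the runs. Because males are tested alone and only once, treat their scores as independent. The number caught, k, out of n males is then binomial.

3. Estimate the probability. Apart from a constant, the log likelihood is k ln(p) + (n − k) ln(1 − p). Setting its derivative to zero gives k/p = (n − k)/(1 − p), so the estimate is k/n.

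4. Apply this to both groups. Let a be the fraction caught among the n₁ males offered the lure, and b the fraction among the n₀ males offered the blank. The blank measures entry through wandering or response to airflow, so the estimated effect of the lure is D = a − b.

5. Find the uncertainty. Variances of independent estimates add, giving SE = √[a(1 − a)/n₁ + b(1 − b)/n₀].

6. Form an approximate 95% confidence interval as D ± 1.96 × SE. If either group has fewer than about ten caught or ten uncaught males, use Newcombe's score interval instead.

7. Report both counts, both group sizes, D and its interval. An interval wholly above zero supports the conclusion that the colony responds to the lure in this apparatus.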